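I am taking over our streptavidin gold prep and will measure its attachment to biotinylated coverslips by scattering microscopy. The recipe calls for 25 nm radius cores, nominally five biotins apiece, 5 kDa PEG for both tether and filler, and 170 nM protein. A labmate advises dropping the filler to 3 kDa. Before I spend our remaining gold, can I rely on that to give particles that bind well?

Yes, the change works for exactly these particles. Left as written, the recipe gives attachment that is over tenfold slower, although the protein outnumbers biotin a hundred to one. Crowding by the filler is only the leading explanation, but the benefit doesn't depend on settling that. Staying with matched chains would take 1.7 μM streptavidin. I'll use 1575 parts 3 kDa filler to one part 5 kDa tether, keep the 170 nM loading, and sign off on coverslip capture, because size looks the same either way.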